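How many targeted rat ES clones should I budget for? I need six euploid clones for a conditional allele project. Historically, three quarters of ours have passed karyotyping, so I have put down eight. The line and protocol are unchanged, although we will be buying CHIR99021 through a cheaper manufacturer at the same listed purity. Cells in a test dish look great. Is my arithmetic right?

Eight gives six on average only if three quarters still pass, and you have not measured that with this inhibitor. Changing CHIR99021 manufacturer can double aneuploidy or worse after about three passages, even in great-looking dishes. If clone yield tracks bulk euploidy, a bad product could mean needing roughly 12 to 24 clones. Evidence is too sparse to say how likely that is, so test before budgeting.

Keep your working cells out of the new product. Grow two halves of a karyotyped thaw, one with each inhibitor, for three or more passages. Blind-score around 55 G-banded metaphases from each.

Subtract the new euploid fraction, p2, from the old, p1. The 95% margin is 1.96 × √[p1(1 − p1)/n1 + p2(1 − p2)/n2], where n1 and n2 are the numbers scored. Adopt the cheaper product only if p2 clears your injection cutoff and the interval excludes a loss you could not accept. If it is borderline, score more. If it fails, stay with the original and unexposed cells.

Then divide six by the fresh euploid fraction for the product you chose, round up, and add spares for bad luck.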